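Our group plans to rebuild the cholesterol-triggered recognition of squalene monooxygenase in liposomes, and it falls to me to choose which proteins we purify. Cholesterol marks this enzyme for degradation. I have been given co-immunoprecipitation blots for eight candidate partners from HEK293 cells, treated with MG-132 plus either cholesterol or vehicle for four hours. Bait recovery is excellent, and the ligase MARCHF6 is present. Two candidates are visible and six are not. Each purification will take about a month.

My purification list depends on those six negatives, and all of them come from proteasome-inhibited cells. Inhibition can reduce a real partner's binding while increasing recovery of the bait and another partner, so MARCHF6 offers no assurance. Nor does the matched vehicle sample, because the drug could flatten the cholesterol response. We might spend months assembling a system with a part missing.

This bait is also an enzyme under feedback from its own pathway. Keeping it abundant might shift metabolites that govern binding. That mechanism is unproven, and the evidence for hidden partners is sparse and concerns a different enzyme, so I will check before choosing.

1. I will deplete sterols, add cholesterol without MG-132, and follow bait and partners in precipitates over time. This matters most, because an early harvest has to do the job the drug was doing. I want a time when binding has begun and enough bait remains, even if it is falling.
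2. At that time I will harvest four arms, with vehicle and cholesterol each given with and without inhibitor. Some partners may benefit from the drug. If I can afford just two arms, neither gets it.
3. I will avoid extra pathway intermediates during treatment, and grow more cells if bait is scarce.
4. I will lyse cold in 1% digitonin with protease inhibitors and precipitate the enzyme, using cholesterol-treated lysate for the IgG control.
5. I will check that MARCHF6 is recovered without the drug, then calculate (partner signal − background) ÷ precipitated bait signal for all eight candidates.

Anything specifically recruited by cholesterol without inhibitor goes on the purification list, whatever the old blots showed. Candidates undetected both ways drop to the bottom. Until then, the planning sheet will describe the six as unseen in inhibitor-treated cells and still under consideration. I can keep using MG-132 later, when I need to detect the ubiquitinated enzyme.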